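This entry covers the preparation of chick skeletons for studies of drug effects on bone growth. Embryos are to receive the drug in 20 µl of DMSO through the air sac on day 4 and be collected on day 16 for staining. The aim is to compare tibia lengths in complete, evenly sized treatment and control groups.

1. Incubate eggs horizontally, with turning, and ready the melted wax before dosing, so that nothing holds you up.
2. Inject one egg, seal it and lay it flat immediately, before taking another. Early embryos die more often after even minutes upright following air sac DMSO, so working by the trayful costs skeletons and can distort the groups.
3. Handle controls identically, because they are vulnerable too.
4. Resume horizontal incubation with turning. This routine is reliable in use, but no harmless waiting period has been established, so allow none.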